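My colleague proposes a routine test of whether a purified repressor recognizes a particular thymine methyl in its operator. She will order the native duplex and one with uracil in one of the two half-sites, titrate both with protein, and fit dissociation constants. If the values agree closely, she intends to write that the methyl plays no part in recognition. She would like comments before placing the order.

The negative conclusion would rest entirely on Kd, which reports only net binding energy. With purified phage 933W repressor, uracil at one operator position hardly shifts Kd, although the bound half-site becomes extremely hypersensitive to DNase I. Methylcytosine at that same position binds about five or more times as tightly as cytosine.

She should add C:G and 5-methyl-C:G duplexes and measure them in parallel if uracil does little. She could also footprint the thymine, uracil and methylcytosine duplexes, singly end-labeled, with no protein and with saturating protein. Protection of the untouched half-site verifies binding, and differences confined to the bound samples indicate an altered complex.

Is this certain to uncover something? No, because the behavior is known for one position in one protein's site, and hers may differ. She can rely on the cytosine pair differing by just the methyl, so clearly tighter binding with it demonstrates sensitivity that uracil missed. Footprinting is a reasonable thing to try for detecting a changed complex. I would approve the order with the two extra duplexes included.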